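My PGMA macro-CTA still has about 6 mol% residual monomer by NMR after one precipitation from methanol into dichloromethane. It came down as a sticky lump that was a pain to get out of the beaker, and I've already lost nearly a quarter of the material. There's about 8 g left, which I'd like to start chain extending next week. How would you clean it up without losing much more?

Assuming this is poly(glycerol monomethacrylate), I'd dialyse it against water and freeze-dry it. The monomer passes out readily, there are few transfers, and you end up with a solid that's easy to weigh.

Dissolve the 8 g in about 80 mL of deionised water, using some to rinse the original beaker if you still have it. Use 1 kDa regenerated cellulose tubing with plenty of slack, as 3.5 kDa risks losing chains at typical DPs of 40 to 60. Dialyse against 2 to 4 L for two days with five or six changes. Keep it cool, dark and neutral to slightly acidic, since the RAFT end group hydrolyses in base, particularly if it's a dithiobenzoate. Allow another two days for freeze-drying.

If the chains are very short or you have no freeze-dryer, reprecipitate instead, trying 0.5 g first. Sticky lumps usually mean too much methanol or too fast an addition, so drip a 15 to 20% solution into at least ten volumes of vigorously stirred dichloromethane. If it still gums, let it settle, decant, rinse with fresh dichloromethane and dry it under vacuum in the same preweighed flask, so there's nothing to scrape. Keep the supernatants until you've weighed the product.

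If your PGMA is the glycidyl polymer, skip the water and precipitate from THF into cold methanol, though your solvents strongly suggest the glycerol one.

Afterwards, check the vinyl signals at about 5.6 and 6.1 ppm in deuterated methanol, aiming for below 1 mol%. Recalculate the DP from the end group and run GPC before working out your charges, because purification removes the shortest chains. A small trial extension on 100 to 200 mg will confirm that the chain ends are still active before you commit the rest.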